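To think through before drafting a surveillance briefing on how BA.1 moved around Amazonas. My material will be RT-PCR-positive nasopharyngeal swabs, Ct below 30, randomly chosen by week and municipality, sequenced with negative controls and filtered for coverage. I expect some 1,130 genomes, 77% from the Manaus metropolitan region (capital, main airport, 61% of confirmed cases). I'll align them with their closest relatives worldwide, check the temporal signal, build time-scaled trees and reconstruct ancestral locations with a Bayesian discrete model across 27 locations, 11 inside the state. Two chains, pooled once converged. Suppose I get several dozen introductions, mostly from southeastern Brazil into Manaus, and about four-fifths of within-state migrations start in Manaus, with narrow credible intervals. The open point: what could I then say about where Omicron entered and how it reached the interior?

An infection reaches this tree only after becoming a swab, a positive test and a usable genome. Untested infections are left behind first, probably more often in remote communities. The Ct and coverage filters then remove weak or degraded samples, but should not strongly select for particular routes. Random selection limits further distortion, leaving roughly 870 metropolitan genomes and 260 from elsewhere.

Those genomes become location labels, and a discrete model tends to favour heavily sampled places as ancestors. Could that manufacture a Manaus hub? Its 77% of genomes against 61% of cases amounts to about twice the sampling per case of the interior. As a rough sensitivity check, halving the four-to-one odds of a Manaus origin still leaves two-thirds of migrations starting there. Erasing the majority would take about a fourfold distortion. The model's bias need not scale so simply, and interior underdiagnosis could add to it, but a reversal would require some thinly sampled town to outrank the region with most cases and the main airport. That is unlikely.

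Finally, branches become counted movements. BA.1 spread quickly with little diversity, so separate importations can merge, while unsampled stopovers disappear and well-sequenced outside regions can collect credit as sources. These losses blur counts and individual routes more than the overall direction. Narrow credible intervals and converged chains do not account for them.

The briefing could therefore say that BA.1 entered repeatedly, mainly through metropolitan Manaus and most probably largely from southeastern Brazil, and that Manaus was the principal source of spread to the interior. Several dozen introductions is a likely minimum, and four-fifths describes reconstructed movements and may somewhat overstate the true share. A rerun subsampled in proportion to cases would refine that figure, with the hub conclusion expected to hold. Some direct entry into the interior remains possible, and the trees do not distinguish river, road and air travel.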